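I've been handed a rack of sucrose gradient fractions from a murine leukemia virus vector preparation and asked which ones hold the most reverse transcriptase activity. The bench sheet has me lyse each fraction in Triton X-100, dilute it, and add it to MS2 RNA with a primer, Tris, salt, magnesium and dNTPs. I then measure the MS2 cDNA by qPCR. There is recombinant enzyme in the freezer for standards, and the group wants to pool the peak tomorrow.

Most people would run the sheet as written against an enzyme standard curve, and that is right here. I would add IP6 and 6.7 mM ATP or CTP if melittin-permeabilized cores had to copy their own RNA, since that reaction falters without millimolar ribonucleotides. But Triton releases my enzyme, and the template is added MS2 RNA, so neither supplement is needed. I'll include a no-enzyme blank, keep the samples within the range of the standards, correct for dilution and mark the most active fractions for pooling.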